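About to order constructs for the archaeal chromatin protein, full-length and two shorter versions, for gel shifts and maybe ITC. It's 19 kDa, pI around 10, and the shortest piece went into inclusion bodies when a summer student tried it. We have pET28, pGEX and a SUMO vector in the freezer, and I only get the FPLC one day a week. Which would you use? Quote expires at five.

Use the SUMO vector for all three, assuming it carries an N-terminal His tag. It gives the short piece a better chance of staying soluble, and Ulp1 cleavage leaves no extra residues. GST dimerises, which complicates binding measurements unless completely removed. Plain pET28 might suit the full-length protein, but offers no help with solubility.

Before five, check that the inserts are codon-optimised for E. coli, sit in frame directly after the SUMO cleavage site and end with a stop codon. The first residue must not be proline, which blocks cleavage. Also check the boundaries against an AlphaFold model, because cutting into a helix or the hydrophobic core could explain those inclusion bodies. If in doubt, add a version about five residues longer. Note whether each piece contains tryptophan or tyrosine, as you'll otherwise need an alternative to A280 for the accurate concentrations ITC requires.

Express in BL21(DE3) with 0.2 mM IPTG overnight at 18 °C. At that pI, bound nucleic acid is the likeliest nuisance, so lyse and wash in 1 M NaCl. Use gravity nickel columns, cleave while dialysing into about 300 mM NaCl, and pass over nickel again. That saves your FPLC day for running all three on heparin or SP with a salt gradient, although step elution on the bench also works. Aim for an A260/A280 near 0.6. If the source is a thermophile, test heating a little lysate at 65 to 70 °C for 15 minutes, which removes most host proteins.

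One litre should cover gel shifts, while ITC may take several milligrams, with protein and DNA dialysed against the same buffer. If the shortest piece is still insoluble, purify it in 6 to 8 M urea and refold by dialysis before cleavage, then check it by circular dichroism. Small basic proteins often refold well, and the same construct will serve, so go ahead and order.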